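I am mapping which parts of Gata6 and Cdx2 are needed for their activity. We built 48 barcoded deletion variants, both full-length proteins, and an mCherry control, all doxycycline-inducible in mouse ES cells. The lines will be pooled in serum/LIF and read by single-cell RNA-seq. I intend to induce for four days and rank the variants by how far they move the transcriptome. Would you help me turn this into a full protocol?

The most valuable change is to harvest at about 24 hours. Potent factors alter the transcriptome within 12–24 hours even with LIF present. Afterward their cells divide more slowly and die more often, while cells with inactive variants keep growing. Four days would enrich your broken proteins and could leave the most active ones untestable.

1. Check the timing first, since the evidence for it is narrow and your constructs may differ. Separately induce both full-length proteins, a few variants expected to be weak, and mCherry. Measure markers, counts, and death at 12, 24, 48, and 72 hours. Choose the earliest clear response.
2. Estimate the cost of delay. Relative representation falls roughly as exp(−Δr × t), where Δr is the net growth deficit. One lost doubling per day leaves half after one day and a sixteenth after four.
3. Collect the main sample at the early time. If you can afford another, take it near 72 hours for slower variants. Depleting SSEA-1-positive cells might help then, but this is untested, so keep unsorted controls.
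4. Remove Gata6 and Cdx2 from the expression matrix and compute about 50 principal components. Find each cell's distance d from the mCherry centroid. Its score is (d − mean)/SD, using the mean and SD of the mCherry cells' distances.
5. Compare each variant with mCherry by Mann–Whitney test at adjusted P < 0.01. Repeat with pluripotency, endoderm, and trophoblast gene sets, checking separately whether expression rises or falls.
6. Show cell counts beside scores. Keep an early hit even if it vanishes later, and retest dwindling variants alone.
7. To learn whether a variant commits cells, withdraw doxycycline in a separate culture after one or three days and profile at day 7. The early sample shows only the beginning of a lineage program.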